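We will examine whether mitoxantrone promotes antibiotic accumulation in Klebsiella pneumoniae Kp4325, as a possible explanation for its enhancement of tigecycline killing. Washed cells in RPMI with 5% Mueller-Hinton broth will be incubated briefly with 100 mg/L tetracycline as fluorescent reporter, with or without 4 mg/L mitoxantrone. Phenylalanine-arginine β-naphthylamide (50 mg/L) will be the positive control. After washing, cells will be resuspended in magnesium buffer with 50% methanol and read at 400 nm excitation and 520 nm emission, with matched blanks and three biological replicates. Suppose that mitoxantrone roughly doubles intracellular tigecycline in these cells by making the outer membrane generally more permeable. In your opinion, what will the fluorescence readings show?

Tetracycline might not share tigecycline's killing synergy with mitoxantrone, but here it only has to report entry. It would mislead if the effect were specific to tigecycline, whereas a generally more permeable outer membrane should admit both of these closely related molecules faster. A brief incubation suits detection of that change.

Mitoxantrone absorbs and fluoresces mainly in the red, so after washing and blank subtraction it should contribute little at 400/520 nm. The methanol and magnesium buffer will release tetracycline and enhance its fluorescence in all groups alike.

Mitoxantrone-treated cells should therefore fluoresce more than cells given tetracycline alone, as should the positive control, although the increase need not be exactly twofold.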